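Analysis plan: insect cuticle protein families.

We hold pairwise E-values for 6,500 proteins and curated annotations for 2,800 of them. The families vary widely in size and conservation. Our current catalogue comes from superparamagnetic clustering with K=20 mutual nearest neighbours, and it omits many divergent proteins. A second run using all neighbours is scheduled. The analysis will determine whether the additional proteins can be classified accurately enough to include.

We will score shared, gained and lost proteins separately:

Error change = change among shared + errors among gained − former errors among lost.

Totals could mislead, because larger K also adds edges to established clusters. Their members can contribute most new errors while newcomers are largely correct. Evidence for this split is limited, so we will measure it.

If established assignments deteriorate, we will cluster successively at K=2, 6, 20, 64 and all neighbours. Each round will freeze clusters that melt without subdividing, passing forward only their most central members and the unassigned proteins.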